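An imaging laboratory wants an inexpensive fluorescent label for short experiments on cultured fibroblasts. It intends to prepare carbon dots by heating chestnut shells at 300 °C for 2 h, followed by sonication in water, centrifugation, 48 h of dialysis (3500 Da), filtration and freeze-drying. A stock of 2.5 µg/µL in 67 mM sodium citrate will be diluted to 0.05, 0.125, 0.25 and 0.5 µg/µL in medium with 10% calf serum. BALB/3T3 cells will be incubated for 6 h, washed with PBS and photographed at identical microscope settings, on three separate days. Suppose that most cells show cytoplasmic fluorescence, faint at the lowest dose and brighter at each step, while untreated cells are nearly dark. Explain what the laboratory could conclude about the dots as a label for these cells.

The laboratory could conclude that the dots work as a cytoplasmic fluorescent label for BALB/3T3 cells after a 6 h incubation, with brightness increasing from 0.05 to 0.5 µg/µL. It should use the lowest dose that gives a clear image.

Untreated cells are nearly dark at identical settings, so ordinary autofluorescence does not explain the signal. The fluorescence survives washing and rises at each dose, as expected if cells accumulate more dots when more are supplied. Seeing this in most cells on three days shows that the labelling is general and repeatable.

Could the cells be bright only because they are dying and leaky? That would usually produce a subset of intensely stained, rounded cells, often with fluorescent nuclei, mainly at the higher doses, and many would be lost in the wash. Here, most cells remaining after washing have cytoplasmic signal, which is already present at the lowest dose and increases gradually. For damage to explain that pattern, even 50 µg/mL of dialysed dots would have to injure most cells within 6 h in medium containing serum, which is unlikely. Ordinary uptake, probably by endocytosis, is a much better explanation.

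The preference for a lower dose comes mainly from the stock buffer. The four dilutions carry about 1.3, 3.4, 6.7 and 13 mM citrate, and the upper two would bind much of the medium's calcium and magnesium, which can loosen attachment and stress cells. The images therefore do not establish that every dose is harmless, and live-cell work at those two would warrant a viability check alongside citrate alone. Labelling already occurs with a tenth of the highest citrate concentration, however, so the conclusion holds: the dots provide an inexpensive, dose-dependent label for short-term imaging of these fibroblasts.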